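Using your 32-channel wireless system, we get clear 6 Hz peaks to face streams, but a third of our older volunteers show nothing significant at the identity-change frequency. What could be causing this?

Most likely the identity response is too small to clear the noise in those volunteers. It is much weaker than the 6 Hz response, can decline with age, and peaks low behind the ears, where many 32-channel layouts have little coverage. Your clear 6 Hz peaks suggest the system is basically working.

Start with the existing data. Use an average reference, pool P7/P8 and any neighbouring lateral sites, and crop to whole oddball cycles. For a 1.2 Hz change, sum 1.2, 2.4, 3.6, 4.8 and 7.2 Hz before calculating z, since 1.2 Hz alone is often buried in noise. Check for lost wireless samples too.

Then compare the people with and without a response. Higher noise in neighbouring bins points to movement or poor contact, so prepare those electrodes again and support the back and arms. Similar noise with lower amplitude calls for six to eight one-minute sequences and, if your cap allows, electrodes at P9/P10 and PO7/PO8.

Vision, face size and attention come next, because blurred or small faces weaken the identity response but still drive 6 Hz. Check correction at the screen distance, especially with varifocals, keep faces about 7 degrees tall or more (10 cm at 80 cm), and add a fixation colour task with the cross just below the nasion.

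If a few still show nothing, try the cross on an eye or lower on the nose, since the best position varies between people. Then retest with larger faces at about 4 Hz and add a behavioural face-matching test before concluding that discrimination is impaired.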